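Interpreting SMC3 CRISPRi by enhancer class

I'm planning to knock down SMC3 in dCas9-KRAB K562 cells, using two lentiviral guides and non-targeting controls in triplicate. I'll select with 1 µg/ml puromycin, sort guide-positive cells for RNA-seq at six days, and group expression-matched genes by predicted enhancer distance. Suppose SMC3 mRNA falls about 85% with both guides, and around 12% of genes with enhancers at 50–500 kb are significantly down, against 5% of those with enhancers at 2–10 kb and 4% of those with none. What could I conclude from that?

Your comparison rests on the difference between classes, so what matters is whether something besides enhancer distance could produce it. Six days allows secondary changes, including those from slower proliferation, although it also gives the stable SMC3 protein time to dilute out. General secondary effects should hit expression-matched classes fairly evenly, and probably contribute to your 4–5% background. To explain 12%, they would have to favour distal-enhancer genes by more than twofold.

That could happen if those genes are simply more responsive, for example to a shift in erythroid state. However, genes with nearby enhancers are barely above those with none, which argues against a general disturbance of enhancer-driven genes. You can check by confirming that the distal excess is mainly downward and survives removing erythroid and cell-cycle genes. Agreement between both guides would make off-target effects unlikely.

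With reasonably sized classes, you could conclude that genes with predicted enhancers at 50–500 kb are preferentially dependent on SMC3, being down about two and a half to three times as often. That fits cohesin supporting long-range enhancer communication while being largely dispensable at short range. The excess is about seven to eight percentage points, so most distal genes show no detectable fall. Calling any individual gene a direct target would need acute depletion with nascent RNA measurement.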